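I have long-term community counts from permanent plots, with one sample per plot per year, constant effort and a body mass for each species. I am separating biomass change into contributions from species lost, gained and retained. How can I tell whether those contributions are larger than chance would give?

The usual first thought is to permute individuals between years, holding totals fixed. Unfortunately, an across-the-board decline survives that permutation and gets written off as noise.

Instead, deal each sample's individuals randomly into halves, A and B. Run your partition between them in both directions, and call that zero years elapsed. Reuse those halves between years, pairing A with A and B with B. Regress each contribution on elapsed time, zero included, and look for movement away from that starting level. If you have true replicates, check against them, since halves can understate noise in clumped communities.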